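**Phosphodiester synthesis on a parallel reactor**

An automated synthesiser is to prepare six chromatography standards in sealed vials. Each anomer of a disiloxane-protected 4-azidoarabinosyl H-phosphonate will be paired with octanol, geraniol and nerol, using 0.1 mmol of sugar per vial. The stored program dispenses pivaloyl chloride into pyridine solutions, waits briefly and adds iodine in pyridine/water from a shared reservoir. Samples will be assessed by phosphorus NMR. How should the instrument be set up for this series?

The most important change is to load 2,6-lutidine in both the solvent bottle and the oxidant reservoir. In the reaction of the axial sugar with octanol, pyridine can bond to the anomeric carbon and give an N-glycosyl pyridinium salt as a major by-product. Automation leaves those ingredients unchanged, and the planned analysis would miss the cation because it has no phosphorus. Lutidine is much less nucleophilic and gives diesters with all six pairings.

1. Flush pyridine from the lines and prime with dry lutidine. Make up fresh iodine solution in 50:1 lutidine/water. The stage responsible for the adduct has not been identified, so the old oxidant must go too.
2. Charge each octanol vial with 0.1 mmol of sugar, 0.4 mmol of alcohol and 2.4 mL of dry lutidine. Dispense 0.45 mmol of pivaloyl chloride.
3. Charge each geraniol or nerol vial with 0.1 mmol of sugar, 0.5 mmol of alcohol and about 1 mL of dry lutidine. Dispense 0.25 mmol of pivaloyl chloride.
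4. Replace the brief wait with a hold of about a day at room temperature. Sample for ³¹P NMR and allow a second day where coupling is unfinished.
5. Cool the block to 0 °C, deliver 0.15 mmol of iodine to each vial and mix for one hour.
6. Work up and purify the diesters. Typical yields are 30–40%, and the terpenol vials will also contain by-products with pivaloyl where the alcohol should be.

These conditions supply the products, but their superiority in yield to pyridine is not established. If that matters for later runs, divide one sugar batch between two vials and complete both stages in each base. Compare the diester before extraction by quantitative ³¹P NMR with an internal standard, since disappearance of the adduct alone does not mean more product. For the present series, save the lutidine program and reserve the instrument for up to two days of coupling.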